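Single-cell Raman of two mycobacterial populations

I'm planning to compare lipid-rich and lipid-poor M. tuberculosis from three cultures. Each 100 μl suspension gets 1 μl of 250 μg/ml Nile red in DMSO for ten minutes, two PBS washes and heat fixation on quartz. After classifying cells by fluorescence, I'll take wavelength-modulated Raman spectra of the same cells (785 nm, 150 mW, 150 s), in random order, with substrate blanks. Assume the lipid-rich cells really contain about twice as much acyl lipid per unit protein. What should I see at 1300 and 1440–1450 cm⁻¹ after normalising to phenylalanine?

The band near 1300 cm⁻¹ reports mainly acyl CH₂ twisting, and that at 1440–1450 cm⁻¹ reports CH₂ and CH₃ bending. Phenylalanine near 1003 cm⁻¹ provides a protein reference, so both ratios should rise with lipid per unit protein.

Nile red deserves consideration because it concentrates in the very cells expected to give more signal. The staining concentration is only about 2.5 μg/ml, or 8 μM, followed by washing. Even after partitioning, the dye should be a minor component beside the acyl chains, each of which carries many CH₂ groups. Competing would require strong resonance enhancement or fluorescence, but 785 nm lies well beyond its visible absorption, and wavelength modulation suppresses residual broad background. Ten minutes in 1% DMSO is also unlikely to remodel lipid stores appreciably.

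Protein contributes to both regions, through amide III near 1300 cm⁻¹ and side-chain bending near 1450 cm⁻¹. This compresses the contrast without reversing it.

Both normalised bands should therefore be clearly stronger in the lipid-rich cells, by somewhat less than twofold. If lipid supplies roughly 50–80% of each band in lipid-poor cells, the increase would be about 1.5- to 1.8-fold. In the derivative-like modulated spectra, this will appear as larger peak-to-trough amplitudes around zero crossings at those positions.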